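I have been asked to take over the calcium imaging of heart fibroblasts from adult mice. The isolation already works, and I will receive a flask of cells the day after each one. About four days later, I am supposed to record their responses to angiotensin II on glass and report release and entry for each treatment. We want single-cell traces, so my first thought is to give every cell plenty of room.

That would make outlining easy, but it could cost me the signal. Widely spaced cells become myofibroblast-like by then, their release weakens, and entry can vanish. I need more than roughly 300 cells/mm² where I image. I will pipette 10,000 pre-plated cells in 10 µL onto dry glass, keep the drop within 6 mm, and top up after 1–2 hours in a humidified incubator. Small regions inside touching cells will still give individual traces. Since that density is a provisional guide, I will count nuclei and confirm entry in controls first.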